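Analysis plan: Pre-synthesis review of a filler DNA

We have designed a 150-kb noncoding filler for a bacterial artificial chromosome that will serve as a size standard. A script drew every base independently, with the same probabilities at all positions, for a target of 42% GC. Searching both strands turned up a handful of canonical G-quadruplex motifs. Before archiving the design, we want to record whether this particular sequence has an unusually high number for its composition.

The reference distribution will come from ordinary shuffling of the full-length filler. In natural low-GC DNA, this choice can create apparent enrichment, because some regions are systematically richer in guanine and mixing them with the rest lowers the expected count. Randomizing within 1-kb windows is the remedy there. Our script applied one set of probabilities from end to end, so any G-rich stretch is a sampling fluctuation of the kind that full-length shuffles also produce. Windows are unnecessary.

We will create 1,000 dinucleotide-preserving permutations and search both strands of each with the original settings. With b denoting the number that contain at least as many motifs as the design, the one-sided p-value is (b + 1)/1,001. The record will give the actual count, the permutation mean and log2((actual + 0.5)/(mean + 0.5)). The added halves steady the ratio when few motifs are expected.

If p is below 0.05, we will describe the design as an unusually motif-rich random draw. Otherwise, we will record its count as consistent with its composition.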